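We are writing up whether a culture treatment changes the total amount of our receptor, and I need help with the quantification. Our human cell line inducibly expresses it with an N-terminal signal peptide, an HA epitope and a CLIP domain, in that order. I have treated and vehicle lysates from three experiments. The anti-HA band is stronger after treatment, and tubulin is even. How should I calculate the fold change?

Calculate it from a fresh blot probed with anti-SNAP antiserum that detects CLIP. Denaturing your receptor doesn't ensure that anti-HA recognizes its mature, N-glycosylated majority, so slower maturation could masquerade as increased expression.

Include parental lysate to exclude nonspecific bands, and cells receiving roughly 6 µM tunicamycin throughout induction, which replaces the upper, mature band with a lower one. Subtract background, sum the mature and immature bands, normalize to tubulin, and divide treated by vehicle.

Evidence for this problem is slim, so anti-HA remains usable if both antibodies give matching patterns on your lysates.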